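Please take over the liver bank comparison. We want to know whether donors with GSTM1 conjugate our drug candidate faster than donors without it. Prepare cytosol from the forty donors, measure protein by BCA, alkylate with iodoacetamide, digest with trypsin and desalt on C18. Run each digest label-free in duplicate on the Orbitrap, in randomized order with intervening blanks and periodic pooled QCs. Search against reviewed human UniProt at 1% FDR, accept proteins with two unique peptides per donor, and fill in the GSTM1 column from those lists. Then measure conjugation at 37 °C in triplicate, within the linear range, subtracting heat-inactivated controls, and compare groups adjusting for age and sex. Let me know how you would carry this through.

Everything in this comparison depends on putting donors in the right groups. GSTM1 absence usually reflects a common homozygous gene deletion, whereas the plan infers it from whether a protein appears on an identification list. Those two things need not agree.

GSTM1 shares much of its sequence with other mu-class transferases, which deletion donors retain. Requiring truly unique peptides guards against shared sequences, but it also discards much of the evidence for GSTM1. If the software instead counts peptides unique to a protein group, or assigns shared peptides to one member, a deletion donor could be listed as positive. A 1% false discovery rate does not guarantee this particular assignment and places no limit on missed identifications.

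Which error is likelier here? GSTM1 is abundant in liver cytosol, so carriers should usually clear two peptides easily, even with shared sequences excluded. The harder question is whether a deletion donor would reliably stay below two, even with uniqueness defined correctly. Uniqueness belongs to a database sequence and does not prove where a spectrum came from. Modified or variant peptides from the remaining mu-class enzymes could be matched to GSTM1, and traces from carrier samples could be identified too. Blanks reduce carryover but cannot reveal misassignment, which duplicate injections may simply repeat.

Two faint matches would then count the same as strong signal along the whole protein. Deletion donors would enter the carrier group and dilute any real difference in conjugation, however well the activity assay is controlled. I cannot say how often this would happen, but with forty donors a handful would matter.

I would therefore fill in the GSTM1 column by copy-number PCR on each donor's liver DNA, with an internal reference gene. Keep the proteomics as support, reading strong, nearly complete coverage by GSTM1-exclusive peptides as expression and patchy traces as probable absence. Then run the conjugation comparison as planned.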